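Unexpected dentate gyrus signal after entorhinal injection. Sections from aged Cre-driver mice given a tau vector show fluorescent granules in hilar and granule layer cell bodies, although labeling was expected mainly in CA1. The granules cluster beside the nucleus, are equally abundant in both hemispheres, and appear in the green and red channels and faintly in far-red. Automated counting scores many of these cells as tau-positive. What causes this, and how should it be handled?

This is almost certainly lipofuscin, the autofluorescent pigment that accumulates in the lysosomes of aging neurons. Perinuclear granules that fluoresce across several channels are characteristic, and equal abundance in both hemispheres argues against anything arising from a unilateral injection. Genuine tau labeling should be confined to its fluorophore's channel and usually fills the soma and proximal dendrites.

The quickest confirmation is to mount an adjacent section without any antibodies and image it at identical settings. Lipofuscin will still be there. A fully stained section from an age-matched uninjected mouse should show the same granules, and also reveals any antibody background.

To remove the signal, treat sections after immunostaining with 0.1% Sudan Black B in 70% ethanol, filtered, for 10 to 20 minutes, then rinse and use an aqueous mountant. Sudan Black adds some red and far-red background, so TrueBlack, diluted 1:20 in 70% ethanol and applied for about 30 seconds, is preferable when those channels matter. Avoid detergent afterward because it strips the quencher, and check on an entorhinal section that true labeling survives. If quenching is inadequate, chromogenic detection with DAB avoids fluorescence altogether.

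The automated counts should be repeated, including those from CA1, which also accumulates lipofuscin. Acquire a channel containing no fluorophore and mask pixels that are bright in both it and the tau channel. Mask the granules rather than discarding whole cells, since a neuron can contain both. Then require diffuse cytoplasmic signal, set the threshold on age-matched controls, and validate against blinded manual counts. Existing images can often be rescued this way if they include a spare channel.

Any dentate signal that survives quenching, appears only in the tau channel and is absent from controls deserves a look at the injection site. Layer II stellate cells project to the dentate gyrus, so expression in reelin-positive cells, with labeled axons in the molecular layer, would indicate that targeting extended beyond the intended population.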